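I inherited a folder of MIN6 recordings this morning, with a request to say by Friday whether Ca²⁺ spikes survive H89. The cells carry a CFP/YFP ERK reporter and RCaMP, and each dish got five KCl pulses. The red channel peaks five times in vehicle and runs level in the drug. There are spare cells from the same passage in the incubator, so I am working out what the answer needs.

A quick "spikes abolished" would confuse undetected with absent. RCaMP binds Ca²⁺ weakly enough to miss spikes that continue under H89, so I need YC-Nano50, whose affinity is roughly twentyfold higher.

I'll put both indicators into the spare cells, without the ERK reporter, since it would share YC-Nano50's channels. Then I'll repeat the five pulses in vehicle and in continuous H89. My call will rest on yellow/cyan rises that follow each pulse, reverse, and exceed buffer-only exchanges. Finding them would establish persistence in parallel cells, though not unchanged size.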